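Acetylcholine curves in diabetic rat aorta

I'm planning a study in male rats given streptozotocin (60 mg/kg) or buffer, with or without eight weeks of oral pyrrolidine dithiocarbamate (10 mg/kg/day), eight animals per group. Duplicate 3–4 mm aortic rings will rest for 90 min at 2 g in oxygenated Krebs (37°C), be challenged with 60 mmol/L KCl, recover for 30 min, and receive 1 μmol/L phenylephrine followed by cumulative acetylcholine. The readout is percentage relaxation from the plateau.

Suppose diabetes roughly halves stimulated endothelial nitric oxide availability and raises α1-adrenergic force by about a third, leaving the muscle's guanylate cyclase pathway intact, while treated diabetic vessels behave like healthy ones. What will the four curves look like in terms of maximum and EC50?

I start from the fact that acetylcholine relaxes rat aorta mostly through nitric oxide. If each concentration delivers half as much to an intact guanylate cyclase pathway, more acetylcholine is needed for a given relaxation. Once endothelial stimulation saturates, extra acetylcholine cannot make up the shortfall. I therefore expect a rightward shift and a lower maximum, although reserve in the pathway means the maximum need not halve.

My one hesitation is the fixed phenylephrine dose, which leaves diabetic rings on a plateau about a third higher. If a healthy ring loses 0.9 g of 1 g active tension, the same loss from 1.33 g reads as 68% instead of 90%. That is only an illustration, since nitric oxide does not remove a fixed amount of force, but stronger contraction does oppose relaxation and could appreciably widen the gap. It pushes in the same direction as the real nitric oxide deficit, though, so it cannot hide that deficit or reorder the groups. Nor does it create a false rescue here, because the treated vessels are assumed to behave like healthy ones in both respects.

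So I expect three nearly overlapping curves and one shallower curve to their right. Controls, treated controls (assuming the drug does little to healthy vessels) and treated diabetics should reach roughly 80–95% relaxation, with an EC50 of roughly 30–100 nmol/L. Untreated diabetics should reach roughly 40–60%, with an EC50 perhaps two to four times higher, fitted against their own maximum. The lower maximum is the firmer prediction. I would report plateau tensions alongside the curves, and match precontraction in additional rings only if I wanted to say how much of the gap comes from nitric oxide loss alone.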